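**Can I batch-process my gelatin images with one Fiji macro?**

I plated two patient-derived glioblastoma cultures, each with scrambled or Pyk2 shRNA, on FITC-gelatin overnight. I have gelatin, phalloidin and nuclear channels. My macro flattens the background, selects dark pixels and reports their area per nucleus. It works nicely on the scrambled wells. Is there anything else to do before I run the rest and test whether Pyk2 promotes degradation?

**Best answer:** Open the raw knockdown images next to their phalloidin channels first. Cells depleted of Pyk2 can rip a coating that holds up perfectly under controls. Your macro would call the bare glass digestion, which could erase an inhibition or turn it into an apparent increase.

Hide the sample names and sort the gaps by fixed rules. Dots or patches without bright rims, often near actin puncta, suggest digestion. Sharp gaps against bright, crumpled gelatin suggest tearing, particularly beside strong stress fibers. Size alone won't separate them, because digested spots merge.

Outline tears and folds, and leave them out of both the background estimate and the dark-pixel mask. Then use one threshold, taking area and nuclei from the same usable regions.

Report torn area, the fraction of cells dropped and the percentage with invadopodia. Compare results with and without exclusion across experiments, since you may be dropping the most affected cells. Call a condition unquantifiable if its gaps cannot be sorted.

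These visual rules haven't been validated, so check doubtful gaps in a repeat with GM6001. Digestion should mostly vanish while tears remain.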